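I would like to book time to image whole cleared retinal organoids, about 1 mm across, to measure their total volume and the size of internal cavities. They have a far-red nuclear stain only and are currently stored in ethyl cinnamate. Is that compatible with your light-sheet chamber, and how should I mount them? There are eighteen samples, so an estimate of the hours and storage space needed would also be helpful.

Ethyl cinnamate works well for light-sheet imaging, but our chamber, seals and objective need confirming as compatible before your samples go in. It has a refractive index of about 1.56 and attacks some plastics and glues, so it cannot go into a water-only setup. The fallback is a sealed glass chamber on a confocal with a long working distance 10x objective, which is adequate for these measurements.

- For mounting, ideally embed in 1% low-melting agarose before dehydration and clearing, then clamp the block. As yours are already cleared, attach each to a pin with a tiny spot of solvent-resistant glue, testing a spare first.
- For imaging, start with a 4x or 5x objective, 640 nm excitation, 1 to 2 µm pixels and 3 µm steps.
- Allow 15 to 20 minutes per sample including mounting, plus an hour for setup, so six to seven hours altogether.
- Expect 3 to 5 GB per single-view stack, or under 100 GB in total. Bring 500 GB to cover processing.

Book a one-hour pilot first, and bring the samples in glass or polypropylene, dark and at room temperature, because ethyl cinnamate can freeze in the fridge. Dehydration shrinks tissue, so compare only identically processed organoids. Regions without nuclei can also resemble cavities, and a quick 488 nm autofluorescence channel helps distinguish them, though it doubles the data.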